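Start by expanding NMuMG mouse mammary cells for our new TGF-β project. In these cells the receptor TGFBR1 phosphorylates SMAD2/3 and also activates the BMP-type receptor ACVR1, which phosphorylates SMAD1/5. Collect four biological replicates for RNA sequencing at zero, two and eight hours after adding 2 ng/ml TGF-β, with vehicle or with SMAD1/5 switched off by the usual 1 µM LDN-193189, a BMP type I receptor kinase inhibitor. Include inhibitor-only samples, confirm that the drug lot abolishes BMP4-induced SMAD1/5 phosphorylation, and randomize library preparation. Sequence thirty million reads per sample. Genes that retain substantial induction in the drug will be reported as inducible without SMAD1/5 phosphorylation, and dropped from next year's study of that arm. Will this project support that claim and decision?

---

Sequencing will show which transcripts still rise when TGF-β is added with LDN-193189. To call them inducible without SMAD1/5 phosphorylation, I need that phosphorylation to be absent in those cells. What shows that it is? Only the BMP4 control, which uses a different ligand.

Does that result transfer? BMP4 signals mainly through BMPR1A and BMPR1B, so losing its signal shows that the lot is active. TGF-β instead engages TGFBR1 and ACVR1. The drug is potent against ACVR1, which is reassuring, but TGFBR1 remains largely active and can itself phosphorylate SMAD1/5 in some settings. Any direct contribution, or ACVR1 activity surviving continued stimulation by TGFBR1, would be invisible in the BMP4 test. Would a small remainder matter? It could, because a sensitive promoter may approach full output with little phosphorylated SMAD. That gene would retain induction and be discarded despite depending on this arm.

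Could off-target activity mislead me instead? At 1 µM the drug can partly inhibit other kinases, including TGFBR1. That would mainly weaken induction, making independent genes look dependent, so it hardly threatens a claim about genes that still respond. Changes in baseline expression are covered by the inhibitor-only samples.

What about noise or timing? Four replicates, randomized preparation and thirty million reads should resolve substantial induction. However, replication cannot expose a leak shared by every sample. TGF-β-induced SMAD1/5 phosphorylation also peaks within about an hour and then fades, so a blank blot at eight hours could miss the pulse that started transcription.

As written, the project supports only induction despite LDN-193189. I consider residual phosphorylation a credible risk, though far from certain. Before sequencing, blot phospho-SMAD1/5 after 2 ng/ml TGF-β, with and without drug, at thirty and sixty minutes and both harvest times, against unstimulated controls. If signal remains, drop genes only after confirming their induction in SMAD1/5-depleted cells. If it is abolished, the claim and decision are reasonable.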